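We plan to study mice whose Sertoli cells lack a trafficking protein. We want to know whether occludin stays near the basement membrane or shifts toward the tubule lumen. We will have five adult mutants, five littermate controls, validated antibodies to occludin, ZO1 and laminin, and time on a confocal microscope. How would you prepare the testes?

Whenever the readout is location, I ask whether it must vouch for something harder to achieve, since that can fail unnoticed. Stem cell colonies, for example, can put their fate markers in the right places yet never form the intended protrusion. In testis sections, ZO1 and occludin can sit together basally while their network is in fragments, so claims of continuity need whole tubules viewed face-on.

Your question, however, is position itself. A cross-section lays out the whole distance from basement membrane to lumen, which is exactly the axis that you need.

Use ordinary cryosections, about 10 µm thick, and stain for occludin with laminin as the landmark. Choose round, stage-matched profiles, measure how the signal is distributed from base to lumen, and compare the genotypes with each mouse as one replicate.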